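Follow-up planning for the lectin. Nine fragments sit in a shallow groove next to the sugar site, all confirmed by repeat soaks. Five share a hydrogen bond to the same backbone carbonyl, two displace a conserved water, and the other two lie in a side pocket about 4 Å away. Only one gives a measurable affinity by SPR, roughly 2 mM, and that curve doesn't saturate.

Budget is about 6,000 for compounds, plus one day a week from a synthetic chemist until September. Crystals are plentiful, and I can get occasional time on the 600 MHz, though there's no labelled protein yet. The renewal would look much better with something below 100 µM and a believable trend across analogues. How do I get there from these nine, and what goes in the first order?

I'd grow the five that share the carbonyl contact, merging in features of the water displacers where they overlap. Reaching 100 µM in a shallow groove is a stretch, so also have your chemist try attaching the nearest fragment to the sugar, which brings its own affinity.

Spend about 2,000 first on 30 to 40 soluble catalogue compounds: roughly 20 analogues keeping that hydrogen bond, ten merges, and a few reaching towards the side pocket. Include two that lack the donor as controls. Leave direct linking until later, since the geometry is unforgiving.

Soak everything, and start making nitrogen-15 labelled protein now if the lectin is small enough, because HSQC titrations can rank millimolar binders. Otherwise, use ligand-observed competition NMR. Treat the 2 mM as provisional, and save the remaining money for two rounds guided by measured affinities.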